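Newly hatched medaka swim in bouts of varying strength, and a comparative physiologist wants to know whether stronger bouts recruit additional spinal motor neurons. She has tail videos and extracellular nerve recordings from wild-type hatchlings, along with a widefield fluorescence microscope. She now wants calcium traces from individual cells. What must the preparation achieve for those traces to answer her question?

A soma reports calcium only if it contains indicator. AM dyes enter many cell types, so selectivity must come from access. Opening the cord would give interneurons access too. Motor neurons, however, send axons into muscle, whereas interneurons do not. If dye enters along those axons, as is thought to happen in larval zebrafish, bathing muscle should select motor neurons, and dissecting it away risks cutting the route.

It follows that she should remove only skin. Dissolve 50 µg of Calcium Green-1 AM in 20 µL of Pluronic F-127:DMSO (1:4) and dilute 1:50 in Ringer's solution. Skin both sides of the anesthetized hatchling's midbody and apply the dye in darkness. Allow a full hour, since the somata lie away from the presumed entry site. Wash, paralyze, remove the anesthetic, and image alongside the nerve recording. After background subtraction, calculate ΔF/F = (F − F0)/F0, where F0 is resting fluorescence.

Expect most local motor neurons to load in zebrafish, though the evidence is slim and uses a proxy dye. For medaka, she must verify coverage and selectivity against an independent motor neuron marker.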